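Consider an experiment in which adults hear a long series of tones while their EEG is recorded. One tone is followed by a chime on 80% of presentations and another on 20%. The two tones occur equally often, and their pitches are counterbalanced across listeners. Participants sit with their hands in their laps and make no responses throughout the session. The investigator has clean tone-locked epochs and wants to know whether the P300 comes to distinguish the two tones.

These listeners have no response to prepare. In speeded tasks, a cue's P300 can reflect whether people use it to get ready on that trial, which calls for matching response times across cues and comparing fast with slow trials. Findings on that vary between laboratories, so check it whenever you collect speeded responses. Here, proceed as usual. Subtract each listener's low-probability average from their high-probability average at about 300–600 ms, and test the differences across listeners. A reliable difference shows sensitivity to what the tones predict.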